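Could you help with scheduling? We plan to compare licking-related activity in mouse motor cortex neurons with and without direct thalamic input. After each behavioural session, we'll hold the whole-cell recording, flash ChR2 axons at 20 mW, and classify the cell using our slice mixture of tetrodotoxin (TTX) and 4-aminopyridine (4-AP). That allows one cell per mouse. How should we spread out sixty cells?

Your calendar is built around a test borrowed from another preparation, and steps that are essential in one setting can be dispensable in the next. Here you assume that TTX silences every input until 4-AP rescues the direct ones. You would be applying an unnecessary convulsant, while slice-strength TTX might leave relays firing and inflate your connected group.

In vivo, under light this strong, direct synaptic potentials survive TTX alone and indirect ones disappear. Why slices differ is unsettled.

So book a calibration block of roughly 15 cells first. Measure onset latency, apply 1 mM TTX topically, confirm that injected current evokes no spikes, and stimulate again. Find the pre-drug latency that best separates surviving from lost responses, probably near 5 ms. Unless the groups overlap substantially, schedule the behavioural recordings without drugs, several per mouse where possible, and classify them by latency under identical illumination.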